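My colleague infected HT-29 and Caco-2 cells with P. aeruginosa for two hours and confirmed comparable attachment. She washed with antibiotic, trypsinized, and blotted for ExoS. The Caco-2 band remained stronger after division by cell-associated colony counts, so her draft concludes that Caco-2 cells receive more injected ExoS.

The conclusion is premature. Despite comparable attachment, uptake can differ severalfold, and ExoS from internalized bacteria also escapes trypsin. Her colony counts lump both populations together. On matched slides, she should stain external bacteria, then fix, permeabilize, and stain all bacteria another color. She should count each population in about 150 cells per condition across independent experiments. If the between-line band ratio follows the internal ratio, she should report more cell-associated ExoS accompanying more internalization, leaving injection unresolved. Similar or negligible uptake would make her interpretation reasonable.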